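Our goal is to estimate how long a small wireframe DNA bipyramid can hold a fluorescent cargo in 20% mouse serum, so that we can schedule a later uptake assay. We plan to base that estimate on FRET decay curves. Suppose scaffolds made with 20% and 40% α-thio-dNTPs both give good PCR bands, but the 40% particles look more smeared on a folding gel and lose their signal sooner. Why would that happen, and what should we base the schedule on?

Most people would first add more staples, but doubling the usual tenfold excess does not visibly improve folding at 20% or 35%, so I would not count on it at 40%.

In small wireframe origami, substitution of 35% or more can impair folding and reduce serum survival before it stops synthesis. The reason for the lower survival is not settled. Misfolding is likely, but correctly folded, weaker particles may instead be coming apart in low magnesium. Your 40% curve could therefore understate how long this design can last.

Fold fresh scaffolds with 0% and 20% of each dNTP replaced, alongside the 40% batch, and compare them by gel and, if possible, atomic force microscopy. Run replicates in serum and matched nuclease-free buffer, with donor-only controls and a final DNase digestion. Decay in buffer would show a loss that needs no nucleases. FRET reports only on the labelled sites, so also check that the cargo stays with the intact band.

Nearly half the particles may be gone by ten hours even at 20%. If that batch folds well and outlasts the control, use it and set the schedule from its measured cargo retention.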